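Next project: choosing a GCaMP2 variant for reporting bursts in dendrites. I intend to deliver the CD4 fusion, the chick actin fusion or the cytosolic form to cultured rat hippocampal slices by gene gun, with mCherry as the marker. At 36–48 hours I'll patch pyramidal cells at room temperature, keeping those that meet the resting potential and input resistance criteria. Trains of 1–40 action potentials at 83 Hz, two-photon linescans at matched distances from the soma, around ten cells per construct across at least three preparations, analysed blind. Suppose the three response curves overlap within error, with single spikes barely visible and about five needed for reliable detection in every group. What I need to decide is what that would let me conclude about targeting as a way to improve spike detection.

The same spike trains, matched dendritic positions and blind analysis make this a fair comparison of the constructs. Could anchoring disturb calcium entry or handling and hide a better sensor? To produce overlapping curves, that disturbance would have to cancel the gain across 1–40 spikes, and do so for two unrelated anchors. That is an unlikely coincidence, particularly in cells meeting the same health criteria. Besides, any such cost would be part of how the fusion performs as a spike detector, which is what I am choosing on.

Overlap also makes physical sense. Calcium spreads across a thin dendrite within milliseconds, while GCaMP2 responds more slowly, so an anchored sensor mostly sees the same averaged signal as a free one. Around ten cells per group could miss a modest difference, but should reveal a shift from five spikes to one or two.

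I could conclude that neither CD4 nor actin targeting usefully improves GCaMP2 spike detection in these dendrites at room temperature. The cytosolic form will do for bursts of about five spikes or more.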